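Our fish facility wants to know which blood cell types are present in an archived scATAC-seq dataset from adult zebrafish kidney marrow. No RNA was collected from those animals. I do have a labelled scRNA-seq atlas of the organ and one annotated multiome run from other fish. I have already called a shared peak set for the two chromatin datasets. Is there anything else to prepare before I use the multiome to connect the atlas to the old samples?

Accepted answer: Yes, make a gene activity matrix for each chromatin dataset, and try those first. A single cell registers only a small fraction of your shared peaks. That is probably why pooling by gene can classify cells better, despite losing distal enhancers and even though a multiome link needs no features in common with the atlas.

Using one zebrafish annotation and one normalization, total the fragments from 2 kb upstream of each gene to its end. Code the atlas types as +1 or −1 and fit a partial least squares regression predicting them from normalized RNA. Apply it to the multiome RNA and rescale the scores, leaving them continuous. Fit a second such regression predicting those scores from multiome gene activity. Apply that to the archived cells, rescale, and take each cell's top type.

The advantage is not established in fish. Hold out some multiome cells, predict them from ATAC with each input, and compare mean per-type error using matched categories. With one run, this check cannot reveal batch effects.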